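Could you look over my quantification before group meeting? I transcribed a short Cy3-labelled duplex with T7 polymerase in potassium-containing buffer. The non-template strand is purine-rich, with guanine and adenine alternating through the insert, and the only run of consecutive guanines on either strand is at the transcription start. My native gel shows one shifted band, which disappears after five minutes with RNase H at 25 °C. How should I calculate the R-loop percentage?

The usual first move is to count the shifted signal that RNase H removes, and that is right for your template.

It can mislead when the displaced strand folds into a stable G-quadruplex, particularly one with short loops. Such R-loops may partly survive mild digestion and get subtracted as background. Evidence for that varies between labs, so anyone with such a template should check digestion time courses at 25 and 37 °C. Your alternating insert, however, lacks the repeated guanine runs that build a stable quadruplex, even in potassium. The complete loss of your band fits with this.

Go ahead as follows:

1. Scan with direct Cy3 excitation, avoid saturation, and subtract local background.
2. In each lane, divide the signal at the shifted position by the total DNA signal.
3. Subtract the digested fraction from the undigested fraction and multiply by 100.
4. Confirm that untranscribed DNA lacks the band and that a mock digestion retains it.

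Present that value as your R-loop percentage, along with the transcription time and digestion conditions.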